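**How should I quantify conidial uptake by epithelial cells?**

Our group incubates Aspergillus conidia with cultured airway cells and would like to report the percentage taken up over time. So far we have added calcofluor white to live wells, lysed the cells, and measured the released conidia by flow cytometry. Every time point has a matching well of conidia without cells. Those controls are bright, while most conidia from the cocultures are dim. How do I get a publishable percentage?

**Best answer:** You will need to image where the conidia are. Those sharing a well with epithelial cells can stain faintly without ever entering them, so your assay could suggest nearly complete uptake when there is almost none.

The cells suppress conidial metabolism within a few hours. Stalled germination probably leaves less wall carbohydrate to stain, though this is unproven. Your controls never experience that suppression, so neither time matching nor a correction formula rescues them.

Use this procedure instead.

1. Label every conidium before infection. Calcofluor works for simply locating them. Hold serum constant, since it reduces staining.
2. Fix wells at each time point, then outline the membranes with fluorescent wheat germ agglutinin at 5 µg/mL for 30 minutes.
3. Collect confocal z-stacks spanning the whole cell. In a single plane, a conidium resting on top can look engulfed.
4. Inspect orthogonal or three-dimensional views, and call a conidium internal only if it lies entirely within the cell boundary.
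5. Score 100–200 cell-associated conidia per well, in three wells for each of three independent experiments.
6. Report 100 × internal / (internal + surface-bound). This is not a percentage of the inoculum, since many conidia wash away.
7. Include macrophages as a positive control, expecting roughly 70% uptake or more within an hour.

If you use uptake inhibitors, first test them on conidia alone with FUN-1. Cytochalasin D, LY294002, N-ethylmaleimide, and chloroquine can all depress fungal metabolism directly. Inactivity itself proves neither uptake nor death.

The evidence comes mainly from one cell line and isolate, and gating on unstained conidia might change the error. To validate flow in your system, including antibody-based versions, require separate populations, bright staining of visibly external conidia in coculture, and agreement with parallel z-stacks, including an early time when uptake is negligible.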